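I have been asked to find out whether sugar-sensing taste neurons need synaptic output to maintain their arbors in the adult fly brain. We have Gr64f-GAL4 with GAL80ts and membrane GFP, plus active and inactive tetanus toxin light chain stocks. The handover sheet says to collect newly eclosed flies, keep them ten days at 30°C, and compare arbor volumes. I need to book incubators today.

That schedule worries me. The toxin itself can injure axons, especially at high expression in young flies, and inactive controls cannot distinguish injury from silencing. Temperature sets my dose, so I want the lowest that works. I'll rear at 17°C, keep adults there about eight days, then induce at 27.5°C for roughly four. Those values come from one olfactory class and only reduce damage, so taste neurons need a pilot. Before measuring volumes, I'll score beading, fragmentation and loss blind, and image downstream sugar responses to confirm the block.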